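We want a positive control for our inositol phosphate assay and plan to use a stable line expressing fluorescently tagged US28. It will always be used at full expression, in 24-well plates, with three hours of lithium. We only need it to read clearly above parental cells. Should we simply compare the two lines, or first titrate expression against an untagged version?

Best answer: This resembles the cases where a forgiving test conceals a large deficit, as when cold detergent leaves both weak and strong membrane raft associations intact. US28 is forgiving in that way. Even without ligand it acts as if it had a large reserve, probably through saturation, so about half the signal survives a loss of over 90% of the protein, and undetectable receptor can signal strongly.

That misleads you only if you infer receptor quantity or quality from the signal. Your tag might well cost some activity unnoticed, but you need only a clear reading at the expression you'll actually use.

Simply compare the two lines. Divide inositol phosphate counts by total incorporated label, and adopt the tagged line if it reproducibly reads well above the parent.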